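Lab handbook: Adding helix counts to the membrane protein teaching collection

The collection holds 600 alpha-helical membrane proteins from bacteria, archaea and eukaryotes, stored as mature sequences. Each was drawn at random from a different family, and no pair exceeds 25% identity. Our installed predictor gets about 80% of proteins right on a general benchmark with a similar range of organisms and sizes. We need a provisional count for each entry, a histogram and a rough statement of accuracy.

Each protein here comes from a different family. General accuracy becomes misleading when a collection repeats similar sequences, because one weakness in a predictor can then recur hundreds of times. This collection has no such repetition and resembles the benchmark in its makeup. Use the installed predictor as usual, and take its published accuracy as a rough guide.

1. Load the mature sequences as stored. Signal peptides can be mistaken for membrane helices, but these sequences already lack them, so no further trimming is needed.

2. Run the predictor with the settings used for its benchmark, and record the version. The published figure describes that configuration, and the record lets someone else repeat the run.

3. Confirm that all 600 entries returned a result. A failed job entered as zero helices would distort the histogram.

4. Count the transmembrane segments in each result and label the number as predicted. Students should be able to distinguish these values from experimental findings.

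5. Plot the number of proteins against helix count. Keep uncommon counts in the plot, because unrelated proteins have no shared canonical number to meet.

6. State that roughly four entries in five are expected to be right, and name the benchmark as the source of that estimate. It is a reasonable expectation for the whole collection, although it does not identify which entries are wrong.

7. Compare a few entries with experimentally established topologies, as you would after any run. Labs have had mixed results with the same tools, and a quick look can expose a gross problem with your setup.

8. Save the table and histogram with a description of how the proteins were selected, since the accuracy statement rests on that selection. The job needs no family-by-family comparison of predictors and is now complete.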